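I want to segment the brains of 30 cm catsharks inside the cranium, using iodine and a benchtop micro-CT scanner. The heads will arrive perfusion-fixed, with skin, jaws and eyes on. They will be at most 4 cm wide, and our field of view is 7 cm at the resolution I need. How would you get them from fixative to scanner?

People usually worry about fitting a shark head into the scan, but your field leaves ample room.

Think instead about what else the bath will stain, because your target shares its slices with a pair of bodies that soak up contrast agent. When X-rays cross very dense material, mainly the energetic ones survive. Reconstruction misreads this hardened beam, typically drawing a shadow from one dense body to the other.

Iodine turns the lenses into just such a pair. Brain near them may read too low and be excluded from your segmentation, although an unstained scan would give no warning.

After any baseline scan, therefore, take out both lenses. Make a short incision where cornea meets sclera, cut the ligament and muscle, and lift each lens free, leaving the eye cup where it sits. Without opening the braincase, stir the head at room temperature in 300 mL of 1% iodine and 2% potassium iodide. Replace this every two days, allow ten days initially, and scan at each change to see when the slowest region is clearly defined.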